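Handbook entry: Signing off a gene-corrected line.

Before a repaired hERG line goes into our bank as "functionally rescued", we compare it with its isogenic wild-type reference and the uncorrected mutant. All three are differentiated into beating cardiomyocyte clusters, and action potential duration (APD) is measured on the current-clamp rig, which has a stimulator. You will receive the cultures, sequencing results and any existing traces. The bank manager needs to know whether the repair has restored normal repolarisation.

Never certify rescue from matching paced APDs alone, because stimulation can make an abnormal line resemble the reference.

1. Register spontaneous and paced APD90 as endpoints, with correction for two tests. This prevents anyone from choosing the more convenient result later.
2. Record 1–2 minutes of stable, unstimulated beating first, with no holding current. This step matters most. Faster hERG deactivation lets late diastole drift more positive, which probably alters other channels and prolongs the next beat. Stimulation cuts that drift short.
3. Drive the cluster at 1 Hz for about a minute so that APD settles, using 3 ms pulses at 1.2–1.3 times threshold. If its own beats break through, use the lowest rate that controls all the lines.
4. Go down towards 0.2 Hz where possible, then try 2, 3 and 4 Hz, logging the fraction captured. Fast trains exclude long-APD clusters and can therefore imitate rescue.
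5. Average ten or more consecutive stable beats in each condition to reduce noise. Log APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
6. Log both the most negative diastolic voltage and the take-off voltage just before the upstroke or pulse. The first can miss a difference that develops late.
7. Check rate whenever only spontaneous APD differs, since slow beating usually lengthens APD. If the longer-APD line is slower, compare overlapping cycle lengths. If it is not, rate is an unlikely explanation. Correction formulas can overcorrect, so validate them on our paced recordings.
8. Flag a slow upstroke, long APD20 and depolarised take-off that normalises with pacing, because together they suggest a diastolic cause. Follow up with monolayer field potentials and hERG deactivation kinetics, as normal current density does not establish normal gating.

Sign off when the assay distinguishes the mutant and the repaired line closely matches the reference in both modes. The evidence behind this procedure is narrow, so confirm the result in another clone and differentiation.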